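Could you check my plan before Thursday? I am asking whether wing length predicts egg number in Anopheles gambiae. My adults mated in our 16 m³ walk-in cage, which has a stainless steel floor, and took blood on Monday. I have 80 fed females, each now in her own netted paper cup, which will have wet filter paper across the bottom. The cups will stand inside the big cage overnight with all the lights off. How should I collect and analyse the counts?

A hasty analysis would treat every empty paper as a female that made no eggs, when she may be unmated or still holding her batch. Keep those cases distinct. Your dark collection night is fine as planned.

Darkness becomes a concern when females are loose in a large cage with a reflective floor. They then often lay on the metal, so dish counts come out low, and the remedy is a dim lamp trained all night on a dish near their shelter. Your females are each confined to a paper cup, directly above a wet surface. They cannot get to the steel, so you can use the ordinary procedure without a lamp.

1. Number the cups and keep sugar solution available on the netting.
2. Before dusk on Thursday, make sure each cup has wet filter paper over soaked cotton wool, so that it stays damp until morning.
3. Check that the nets are secure, arrange the cups in random order, and leave the normal light cycle running.
4. On Friday morning, count each female's eggs under a dissecting microscope, including any on the cup wall. Record deaths.
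5. Rewet the papers and give all the females a second night, then record their final totals.
6. Dissect females that have not laid. Look for retained eggs in the ovaries and sperm in the spermatheca.
7. Measure one wing per female from the alular notch to the tip, excluding the fringe, without looking at her egg count.
8. Plot egg number against wing length for the females that laid. If the trend is roughly straight, fit a line and give the slope with its confidence interval.

Report the proportion that laid separately, and say that the slope describes laying females only.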